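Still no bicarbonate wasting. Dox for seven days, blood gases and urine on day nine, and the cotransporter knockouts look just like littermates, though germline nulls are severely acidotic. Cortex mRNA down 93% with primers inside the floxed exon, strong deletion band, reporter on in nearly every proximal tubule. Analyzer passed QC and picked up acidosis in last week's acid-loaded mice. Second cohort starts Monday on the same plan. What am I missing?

You haven't shown that the protein is gone. Your deletion and analyzer checks are convincing, but day nine is probably too early. Stable transporters can outlast their mRNA by weeks in long-lived proximal tubule cells, and a fraction could sustain bicarbonate reabsorption.

Before Monday, blot cortical membranes or stain sections from cohort one. If protein remains, keep the seven days of dox, consider a booster on days 28 to 30, and phenotype at about five weeks, with eight as a fallback. Turnover varies between transporters, so check cortical protein in spare mice at three weeks and in the experimental mice at the end. I'd extend the schedule even if the blot isn't ready.

If the protein is gone, test for compensation by giving both genotypes 0.28 M ammonium chloride in drinking water for two to seven days, monitoring weight closely. Germline nulls also have developmental and extrarenal defects, so yours may stay milder. Follow blood bicarbonate, because urinary wasting fades once plasma levels settle lower.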